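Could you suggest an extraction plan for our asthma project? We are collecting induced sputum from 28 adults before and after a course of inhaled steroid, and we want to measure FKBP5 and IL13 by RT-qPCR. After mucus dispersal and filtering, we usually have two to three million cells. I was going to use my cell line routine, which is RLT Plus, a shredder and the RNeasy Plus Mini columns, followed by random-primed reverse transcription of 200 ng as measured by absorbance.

Replace the shredder with ceramic bead vortexing before the gDNA eliminator column. Sputum bacteria probably survive lysis buffer, and the column removes only released DNA. Bacterial DNA would therefore make up part of your 200 ng. Removing it afterwards can take several DNase rounds, which degrade RNA.

1. Put about one million cells in 350–600 µL of RLT Plus, allowing for liquid the beads retain.
2. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads.
3. Spin at 12,000 × g for 1 minute.
4. Pass the supernatant through the eliminator and purify the flow-through without DNase.

Support for this is limited and comes from stable COPD, so first process split samples with and without beads. Test the RNA, without reverse transcription, by universal bacterial PCR. You want no band after bead treatment, and a clean no-template control, since polymerases can contain bacterial DNA.

Bacterial RNA will still distort integrity numbers. Judge degradation by the Ct gap between equally efficient 400 and 75 bp amplicons of one human housekeeping transcript, where wider means worse.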